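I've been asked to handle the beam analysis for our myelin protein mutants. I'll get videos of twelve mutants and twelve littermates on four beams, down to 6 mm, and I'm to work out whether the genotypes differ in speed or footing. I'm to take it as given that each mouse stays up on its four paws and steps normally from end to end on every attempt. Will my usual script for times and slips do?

I would worry if some mice were crawling, since in at least one mildly impaired line that often takes no longer than walking and hides the deficit. Labs differ on this, which is why one looks at how one's own animals cross. But mine all walk, even on the thinnest beam, with no failures, so their times describe the same behavior. I'll score the videos blind, average time and hindlimb slips per mouse at each diameter, and compare genotypes with the usual script.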